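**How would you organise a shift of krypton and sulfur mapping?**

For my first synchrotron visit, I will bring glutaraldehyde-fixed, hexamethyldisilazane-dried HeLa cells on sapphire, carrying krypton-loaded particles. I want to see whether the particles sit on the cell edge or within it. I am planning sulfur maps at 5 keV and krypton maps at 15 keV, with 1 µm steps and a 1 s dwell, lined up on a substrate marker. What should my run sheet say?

Put krypton first and sulfur last. Cells prepared this way can appear to shrink during mapping at 5 keV, by an amount that is not established. If you outline a cell and then map krypton after it has contracted, surface particles could look internal. Your marker can't repair that. Starting with krypton is cheap and gives usable maps, though it hasn't been proved the better order.

For each cell:

1. Photograph it on the stage.
2. Map krypton at 15 keV.
3. Map sulfur at 5 keV, with the shortest dwell that shows the edge clearly.
4. Photograph it again.
5. If size and shape are unchanged, align on the marker. Otherwise, don't trust the overlay near the edge, since a contracted outline makes internal particles look closer to the surface.

The photographs and short dwell are sensible precautions that haven't been validated.

Results aren't consistent between labs, and both radiation damage and moisture loss on the stage remain possible causes. Reserve the start of your shift for a check at your working settings:

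1. Choose nine spare cells and photograph them on the stage.
2. Map three of them twice at 5 keV.
3. Map three at 15 keV for the same total time.
4. Leave three neighbours unexposed.
5. Photograph all nine again. Compare the pictures, and also the repeated sulfur outlines.

If the unexposed cells shrink as well, equilibrate your samples on the stage and retest. If only the two exposed groups shrink, shorten both scans and retest. If it is mainly the 5 keV group, shorten that scan and leave it at the end. If nothing changes beyond measurement scatter, either order will do. Until you have that answer, write 15 keV first on the run sheet.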